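Droplet sequencing is meant to tell which individual cells carry a CRISPR edit. It can overlook long deletions, however, perhaps because their shortened products are poorly recovered. The deficit becomes apparent when the same population is sequenced in bulk.

Mapping transposons in plants by PCR is similarly uneven. Equally real insertions give wildly different read counts, probably because neighbouring DNA affects copying and alignment, so demanding a typical count discards some. In both methods, a sequence influences its own chance of entering the results.

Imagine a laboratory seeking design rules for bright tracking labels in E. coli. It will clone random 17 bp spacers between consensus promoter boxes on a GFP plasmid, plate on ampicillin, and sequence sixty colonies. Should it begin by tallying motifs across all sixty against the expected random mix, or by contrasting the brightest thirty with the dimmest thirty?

Bright and dim colonies have both passed through cloning, just as every reported deletion or insertion has passed a read threshold. A feature that secures passage will occur in both groups and cancel out. The contrast could therefore dismiss the most consequential motif as irrelevant.

Begin with the overall tally. Most variants of so strong a design can vanish before colonies form, and reducing translation need not help. The survivors understate peak strength and are rich in motifs that can restrain transcription, notably the extended −10, which chance would put in only about one clone in sixteen. Sequence several dozen promoterless clones too, to exclude biased DNA synthesis. Then compare yield and composition with both that control and a less active 15 bp library, using replicate assemblies, equal DNA and the same competent cells.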